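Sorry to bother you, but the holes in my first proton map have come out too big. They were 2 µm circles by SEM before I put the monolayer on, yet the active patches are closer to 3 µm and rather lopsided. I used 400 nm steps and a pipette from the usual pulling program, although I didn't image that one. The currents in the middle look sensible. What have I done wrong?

Probably nothing serious. Current flows whenever any part of the droplet overlaps the hole, so a patch appears roughly as wide as the hole plus the droplet. A droplet of 0.6 to 1 µm would explain most of your result, and with only five steps across a hole, one extra pixel can make it look lopsided.

These are the causes I'd consider, likeliest first:

1. The droplet is broadening the image, perhaps from a wide or chipped tip. Pulling programs drift, and an uneven tip distorts every patch in the same way. Image that pipette or its twin if you still have it. For sharper outlines, try a 200 nm tip with 200 nm steps.

2. The signal is lagging or the sample is drifting. Lag gives tails that switch sides when you reverse the scan, and needs a longer wait after landing. Drift skews the circles, so let the stage and any hydrated polymer settle for 30 to 60 minutes.

3. Liquid is spreading along residue or wrinkles. This gives each hole its own irregular outline. Try a slower approach that stops at first contact, and choose cleaner areas.

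4. There is a conducting path under the monolayer. Suspect this if a patch keeps its reach with a smaller tip, and overlay the map on a tapping AFM image. A lifted rim suggests electrolyte or polymer has crept underneath, in which case use another hole. A lobe that follows a wrinkle from a hole may be real transport: protons can cross the monolayer and travel along the cavity beneath, probably through trapped water. If those pixels wet normally, analyse them separately and keep them out of your background.

The quickest check is to remap one hole with a fresh, smaller pipette, once in each direction, and image the tip afterwards. If the patch shrinks towards 2 µm, the probe was responsible. Before that, measure your existing patches at half their plateau current, since a logarithmic or saturated colour scale exaggerates the edges. You may find they are already close to 2 µm.

Keep this map. Use the central pixels for typical currents, normalising them by droplet footprint, and use the SEM diameter whenever you need the hole's area.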